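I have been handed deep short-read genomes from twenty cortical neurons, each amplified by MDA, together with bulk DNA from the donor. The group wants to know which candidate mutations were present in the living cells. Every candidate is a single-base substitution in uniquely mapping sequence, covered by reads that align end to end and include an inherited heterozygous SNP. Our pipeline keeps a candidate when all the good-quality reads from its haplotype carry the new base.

Is there any reason to loosen that rule? There would be if I were calling deletions. Reads across a deletion junction get misplaced or clipped incorrectly, so some are scored as reference even though the molecule carried the deletion. In that setting it pays to forgive one discordant read on the mutant haplotype.

These candidates are substitutions, though, and the reads align uniquely along their whole length. There is no junction for the aligner to mishandle, and each read simply displays its base. A high-quality reference base on the supposedly mutant haplotype is therefore real evidence that the change arose during amplification or from damage to one strand. Forgiving it would let in artifacts and rescue very little.

I will run the pipeline as it stands. That means applying the normal quality filters, requiring complete agreement with the linked allele, removing variants seen in bulk, and using our routine support cutoffs. When I report mutations per neuron, I will correct for how much of each genome could be assessed.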